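Anyone profiling metabolites would expect a drug's active messenger to be among those that increase in cells. From today's reading, it can actually decrease, possibly through export, and then be too dilute in the medium to register. I take from this that a low level may mean brisk departure as easily as feeble production.

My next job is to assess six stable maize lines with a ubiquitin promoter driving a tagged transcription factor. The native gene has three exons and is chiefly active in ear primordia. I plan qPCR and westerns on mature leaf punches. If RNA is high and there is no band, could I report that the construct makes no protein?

I would be making the profiler's inference, from one nearly empty compartment whose losses I haven't measured. My punch stands for the cells, my factor for the messenger, and degradation for export. I might end up rebuilding a construct that works. Unlike a secreted metabolite, though, degraded protein can't be collected elsewhere, so I need cells that spare it.

Wheat PLATZ1 gives me grounds for suspicion, though no proof for maize. Even when constitutively transcribed, it can be undetectable in leaves, apparently through proteasomal turnover, yet accumulate where the native gene is most active.

I could report only that none was detected in leaves. I will blot stage-matched ear primordia from spare transgenic siblings, with nontransgenic and positive controls. I will also expose the lines' living leaf protoplasts to 50 µM MG132 or DMSO for zero, two and four hours. A band confined to the inhibitor lanes would suggest synthesis followed by destruction.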